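Does treating every sample alike make a normalisation fair? RNA sequencing applies one rule to all genes, scaling their counts by the sample's total. Genes that do not follow that total proportionally are left with trends that can pass for shared regulation.

Nor is an internal reference automatically safe. When cells rapidly degrade an abundant protein, both a displayed fragment and its surface carrier can increase, probably because fragment supply limits the carrier. Their ratio understates the change. Each procedure rests on an untested assumption about its reference.

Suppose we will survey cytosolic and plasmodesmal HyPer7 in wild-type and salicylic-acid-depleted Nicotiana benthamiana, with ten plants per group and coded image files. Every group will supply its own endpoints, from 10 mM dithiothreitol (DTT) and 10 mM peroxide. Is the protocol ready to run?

The untested assumption here is that an identical dose yields an equivalent zero. If the zero climbs with genotype, as the carrier does with treatment, oxidation will be understated and a real increase could vanish.

The protocol needs amending, because DTT can oxidise HyPer7 in both compartments of depleted leaves, probably by stimulating peroxide production. Add mock infiltrations for all four groups, read at three minutes, and accept DTT only where it lowers the ratio. Prepare leaves with ascorbate peroxidase targeted to each compartment, keep them free of DTT, and validate that floor against enzyme-free leaves. If a genotype still has no minimum, use explicitly wild-type endpoints throughout, once the maxima are shown to be similar.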